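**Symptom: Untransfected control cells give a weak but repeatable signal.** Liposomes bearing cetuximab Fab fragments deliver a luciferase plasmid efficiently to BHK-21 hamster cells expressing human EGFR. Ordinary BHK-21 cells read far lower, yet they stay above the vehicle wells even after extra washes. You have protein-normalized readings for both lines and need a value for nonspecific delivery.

**Possible cause:** The liposomes may be entering through hamster EGFR. Cetuximab's failure to bind the mouse receptor does not rule this out. Treating the whole control signal as nonspecific could overstate background many times over, even when that signal is only around a hundredth of the transfectant's.

**Fix:**

1. Set up both lines with vehicle, liposomes, and liposomes plus free cetuximab.
2. Apply the free antibody an hour early and leave it in. Start near 80 µg/mL and titrate until inhibition levels off.
3. Subtract each line's vehicle reading to obtain U (unblocked) and B (blocked).
4. Report the transfectant's B as its background and U − B as its receptor-dependent delivery.
5. Calculate U − B for the untransfected cells too. A consistently positive value points to their own EGFR.

**Verify:** An isotype antibody should have no effect, and B should approach the signal from liposomes bearing an irrelevant Fab. Stain the untransfected cells with cetuximab. Evidence for hamster EGFR involvement is limited, so confirm it by knockdown or knockout before stating it as fact.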